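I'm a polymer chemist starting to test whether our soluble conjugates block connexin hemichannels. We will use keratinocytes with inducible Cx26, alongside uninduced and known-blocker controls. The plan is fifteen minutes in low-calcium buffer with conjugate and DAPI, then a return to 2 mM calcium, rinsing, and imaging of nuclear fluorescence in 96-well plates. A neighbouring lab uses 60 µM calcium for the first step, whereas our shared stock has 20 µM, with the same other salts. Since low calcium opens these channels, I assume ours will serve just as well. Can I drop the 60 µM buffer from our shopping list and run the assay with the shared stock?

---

The first thing to settle is whether 20 and 60 µM put Cx26 in meaningfully different states. Calcium closes these hemichannels mainly over the range from a few hundred micromolar to millimolar, so both buffers sit well towards the open end. Yours may give slightly more uptake. Magnesium also restrains opening, but your other salts match. Residual culture medium could matter more than the difference between stocks, since just 2% carryover of a 2 mM solution adds 40 µM, and your normal wash into assay buffer should deal with that.

Could the lower calcium harm the monolayer? Keratinocyte junctions loosen in low calcium, but they do so at either concentration. Fifteen minutes without a chelator, followed by calcium restoration before rinsing, makes substantial extra cell loss unlikely. Native channels or damaged membranes could admit some DAPI, but the uninduced wells will show that background, and the known blocker will show whether the extra signal after induction behaves like channel uptake.

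Then there is the conjugate itself. A polymer that binds calcium could lower the free concentration further, but with the channels already largely open, that should change little and would tend to work against apparent block. An anionic polymer could bind DAPI and mimic inhibition, although that depends on your chemistry and would not be cured by buying 60 µM buffer. Your comparisons will all be made within one buffer, so a small offset from the neighbours' absolute signal does not bias them.

I am fairly confident that the shared stock will serve. Drop the 60 µM buffer from the list and run the assay as planned, using the same stock for the conjugate and control wells.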